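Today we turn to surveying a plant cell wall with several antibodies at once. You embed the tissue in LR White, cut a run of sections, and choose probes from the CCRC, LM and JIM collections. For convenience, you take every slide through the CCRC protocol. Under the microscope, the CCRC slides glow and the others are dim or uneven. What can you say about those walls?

You can say little until you have read the buffer recipe. CCRC protocols commonly call for 500 mM sodium chloride, and LM and JIM antibodies may bind unreliably in it. They also happen to come from rats, whereas CCRC antibodies come from mice, so people tend to accuse the anti-rat secondary.

Make two bottles of 10 mM potassium phosphate at pH 7.2. The CCRC slides keep their 500 mM salt. The rat antibodies get 100 mM, or 5.84 grams per liter, for every wash. Dilute their secondary from that bottle too, because your bound primary soaks in it for the whole incubation.

To diagnose your dim slides, label neighboring sections at both concentrations, changing nothing else, with positive tissue and no-primary controls in each. Does specific signal come back in low salt? Then repeat the labeling. Is the positive tissue dim in both? Now suspect your antibodies. Is only your specimen still dim? Then it has few accessible epitopes.

This advice comes from one laboratory's experience, so treat 100 mM as a working value.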